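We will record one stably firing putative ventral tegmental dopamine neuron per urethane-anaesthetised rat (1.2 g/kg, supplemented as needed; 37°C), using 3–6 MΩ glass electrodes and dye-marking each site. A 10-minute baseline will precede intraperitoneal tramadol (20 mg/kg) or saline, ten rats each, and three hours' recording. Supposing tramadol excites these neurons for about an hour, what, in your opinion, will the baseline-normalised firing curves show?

The time scales are the place to start. Intraperitoneal tramadol should reach the brain within roughly 5–15 minutes, with its active metabolite following. An hour of excitation therefore leaves nearly two hours to observe recovery. At a typical 4 spikes per second, the baseline contains about 2,400 spikes, ample for normalisation. An illustrative 30% increase gives about 5 per second, well below the sustained rates, roughly 10 or more, at which depolarisation block becomes a concern.

Slow drift from changing anaesthetic depth or electrode position could imitate a drug effect. However, urethane at this dose lasts roughly six hours or longer, so supplements should be infrequent, and temperature is controlled. Individual cells might wander by 10–20%, but in differing directions, and any shared trend would also appear with saline. To mislead, drift would have to affect mainly the tramadol group, rival the response in size and reverse after an hour, which is unlikely. Electrode movement or injury usually reveals itself through altered spike shape or abrupt loss, and is likeliest to thin out the late data.

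The tramadol curve should therefore rise above 100% within roughly 5–20 minutes, peak during the first hour and return towards the saline curve by about 60–90 minutes. The saline curve should stay near 100%, perhaps with a brief injection blip and mild late drift. The gap between the curves will represent the excitation, whose height cannot be predicted from its duration alone.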